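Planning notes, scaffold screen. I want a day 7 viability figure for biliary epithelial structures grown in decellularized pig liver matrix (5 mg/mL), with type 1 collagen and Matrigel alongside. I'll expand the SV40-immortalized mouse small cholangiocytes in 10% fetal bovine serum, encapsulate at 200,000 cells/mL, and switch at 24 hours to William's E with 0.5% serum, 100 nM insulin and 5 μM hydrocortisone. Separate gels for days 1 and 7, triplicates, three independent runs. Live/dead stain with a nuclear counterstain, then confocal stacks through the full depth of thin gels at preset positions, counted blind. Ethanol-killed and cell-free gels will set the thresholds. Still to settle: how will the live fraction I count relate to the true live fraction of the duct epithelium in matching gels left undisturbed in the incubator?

Live/dead staining reports the state of each cell when the dyes are added. Cells with esterase activity and intact membranes retain the live dye, while damaged membranes admit the dead dye to the nucleus. The counterstain lets me count individual cells within packed structures. These small dyes diffuse readily through thin gels, and staining in place avoids the cell loss and damage of digestion. Full-depth stacks at preset positions sample the interior as well as the surface, and the killed and cell-free gels define dead signal and matrix background.

Could SV40 immortalization have moved the cells too far from cholangiocyte identity? It alters growth control and can affect survival, though such lines generally retain core biliary features. To bias this comparison, it would have to make the counted gels differ from the undisturbed ones, or stop the dyes reporting viability. Both sets contain the same line in the same matrix and medium, and neither dye depends on biliary differentiation. Any drift is shared, so it opens no gap between the two figures.

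The live fraction I count in the structures should therefore closely match that in the undisturbed day 7 gels, within sampling error. I'll image promptly after staining, divide live cells by total nuclei, average the triplicates within each run, and report the mean and spread of the three runs for each matrix.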